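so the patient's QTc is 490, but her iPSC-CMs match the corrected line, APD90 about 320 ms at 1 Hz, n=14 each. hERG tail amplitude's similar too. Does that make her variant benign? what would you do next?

No. It shows no detectable effect under these conditions, and doesn't by itself justify reclassifying the variant or changing her care. Immature iPSC-CMs have little IKs and no autonomic input, so they can hide a real defect. I'd work in this order:

1. Check the confidence interval on the APD difference. Fourteen cells from one or two batches could easily miss 20 to 30 ms, so aim for at least three paired differentiations. Confirm both genotypes and expression of the variant allele.
2. If the cells beat spontaneously, compare unpaced APD90 at similar cycle lengths, without holding current. Faster hERG deactivation can make beats start more depolarised, and pacing may hide the resulting prolongation by firing before that drift develops. The mechanism is uncertain, so check for a less negative take-off potential and slower upstroke.
3. Assuming it's KCNH2, compare current density and gating at 35 to 37 °C, especially deactivation and inactivation, and use an action potential clamp. Normal peak tails argue against a major trafficking defect but can miss reduced current during repolarisation. For another gene, measure its current instead.
4. Challenge both lines with 0.5 to 2 Hz pacing, pauses, 100 nM isoprenaline and 10 to 100 nM E-4031, looking for excess prolongation or early afterdepolarisations. Report capture, since fast pacing selectively loses long-APD cells.
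5. Add unrelated healthy controls, since both lines could share another cause of long QT.

Meanwhile, ask her clinical team about repeat manual QTc, medication, electrolytes, family segregation, gnomAD frequency and a full long QT panel.

If everything stays normal, a calibrated heterologous assay with known benign and pathogenic controls would give stronger evidence for classification, and I'd look elsewhere for her QT prolongation.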